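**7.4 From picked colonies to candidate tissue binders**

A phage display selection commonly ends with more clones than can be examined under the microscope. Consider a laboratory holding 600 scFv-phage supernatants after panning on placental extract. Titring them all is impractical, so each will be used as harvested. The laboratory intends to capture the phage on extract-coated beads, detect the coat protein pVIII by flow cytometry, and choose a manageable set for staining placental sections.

The decisive choice is the timing of the first wash. Immunoassay convention removes unbound material before the detection antibody goes in. Here, however, some phage adhere nonspecifically, and staining them makes background climb with titre. Prolific clones then resemble specific ones. If free phage remain during primary staining, background can stay low and nearly level from roughly 10^8 to 10^10/mL, with sufficient signal left to identify binders. The likely, though untested, reason is that suspended phage take up surplus antibody.

The procedure is as follows.

1. Attach the extract covalently to 300 nm carboxyl magnetic beads, and show that antibodies to known placental proteins recognise them.
2. Incubate 100 µL of supernatant with 40 µL of beads (about 200 ng of protein) overnight at 4°C.
3. Add mouse anti-pVIII at 1 µg/mL directly to this mixture, without pelleting, washing or exchanging buffer. Shake at room temperature for one hour.
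4. Centrifuge for 10 minutes at 8,000 × g, or as the beads and plates require. Remove the liquid and wash once with PBS.
5. Stain with about 4 µg/mL fluorescent anti-mouse antibody, and measure the geometric mean fluorescence of 10,000 events.
6. Express each value relative to the mean for phage lacking scFv across the anticipated titres. Twofold is a convenient, arbitrary threshold.

Because experience is confined to one system and concerns background rather than sensitivity, validate the order before screening. Process a control phage dilution series with and without the early wash, and select the most level and reproducible baseline. Include a known binder where possible. The same exercise should settle the choice for other beads, other titres, or washes containing detergent or blocker. Repeat it before using more antibody, which may abolish the advantage.

The result is only a prescreen, since antigen abundance, yield and display all affect brightness. Hits require titring, sequencing and confirmation on tissue.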